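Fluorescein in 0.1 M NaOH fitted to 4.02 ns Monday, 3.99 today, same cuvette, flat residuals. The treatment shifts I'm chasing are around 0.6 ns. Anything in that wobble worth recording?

No, that's normal day-to-day scatter. Both values agree with the accepted lifetime of about 4.0 ns for fluorescein in NaOH, and the residuals are flat. The 0.03 ns difference is under 1% of the lifetime and a twentieth of the shift you're chasing, so go ahead with the experiment.

I'd just log both as routine passed checks, with the date and room temperature. Keep taking one reading per session at the same settings, and after ten or so you'll have a standard deviation to quote in your methods. Until then, 3.9 to 4.1 ns is a reasonable working range. If a reading falls outside it, try a fresh dilution first, then remeasure the instrument response.

Variation between your samples will probably be much larger than this, so put the effort into independent replicates, and run treated samples and controls in the same session so that any small daily offset largely cancels.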